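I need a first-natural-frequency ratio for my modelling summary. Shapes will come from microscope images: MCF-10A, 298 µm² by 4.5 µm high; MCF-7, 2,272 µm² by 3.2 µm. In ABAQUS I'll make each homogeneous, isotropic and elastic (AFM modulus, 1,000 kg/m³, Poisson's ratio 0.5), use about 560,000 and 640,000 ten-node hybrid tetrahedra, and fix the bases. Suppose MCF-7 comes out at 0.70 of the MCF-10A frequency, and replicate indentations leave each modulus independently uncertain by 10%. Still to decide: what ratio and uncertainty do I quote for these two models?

Could the mesh be coarse enough to affect the ratio? Area times height gives upper volumes of about 1,300 and 7,300 µm³, so element edges are roughly 0.3 and 0.5 µm. That puts about seven quadratic elements through the height of even the flatter cell. The first mode varies smoothly over the whole body, and hybrid elements handle the incompressibility, so discretization error should be negligible beside the modulus uncertainty.

With shape, density and Poisson's ratio fixed, frequency scales as the square root of the modulus. A 10% uncertainty in each modulus therefore gives 5% in each frequency. The two are independent, so they combine in quadrature: √(5² + 5²) ≈ 7.1% of the ratio, and 0.70 × 0.071 ≈ 0.05. This carries the same confidence level as the original 10%.

For these two models, I'll quote an MCF-7 to MCF-10A first-natural-frequency ratio of 0.70 ± 0.05, with the uncertainty propagated from the AFM moduli.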